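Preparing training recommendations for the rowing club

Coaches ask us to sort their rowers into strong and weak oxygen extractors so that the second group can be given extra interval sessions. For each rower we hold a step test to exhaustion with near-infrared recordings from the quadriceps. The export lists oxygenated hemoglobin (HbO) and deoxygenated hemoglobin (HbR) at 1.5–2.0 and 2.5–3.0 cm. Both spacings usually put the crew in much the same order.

1. Measure adipose thickness at the probe site before ranking anyone. Slope processing cancels thin pigment, but millimetres of fat can blunt both spacings, so matching rankings may share one bias.
2. Compute HbT = HbO + HbR and SmO2 = 100 × HbO/HbT for each spacing. Take the fall from the lightest stage to exhaustion, because leaving rest can itself shift the reading.
3. Compute 100 × (HbT_long − HbT_short)/HbT_short. A positive value points to layering, as fat holds less hemoglobin than muscle.
4. Plot and fit fall = a + b × thickness for each spacing, with a confidence interval for b. This check matters most, because a negative slope suggests that apparently weak extractors may simply have more overlying fat. Examine sex and fitness too. A flat slope in a small or uniform crew is inconclusive.
5. If falls depend on thickness, compare rowers of similar thickness or include it as a covariate. Do not issue "true" saturations, since the limited evidence provides no correction factor.
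6. If thickness is missing, withhold the labels, because fat's contribution is unknown.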